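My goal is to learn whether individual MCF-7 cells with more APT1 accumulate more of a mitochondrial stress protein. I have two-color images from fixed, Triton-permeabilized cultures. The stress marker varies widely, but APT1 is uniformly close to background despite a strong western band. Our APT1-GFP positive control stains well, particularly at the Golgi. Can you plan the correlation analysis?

Postpone the correlation, because your APT1 channel may contain only background. Overexpressed protein can stain while endogenous protein remains masked, and that Golgi signal is probably tag-driven.

Prepare fresh fixed coverslips, exchanging Triton for a 30-minute incubation in 5% SDS, 10 mM Tris and 1 mM EDTA, pH 9.0. Finish with 95°C for 5 minutes, then cool, wash well, block and label. APT1 should appear chiefly in mitochondria. Reports conflict, so verify that knockdown abolishes it and that your stress marker withstands treatment. Only then correlate per-cell intensities.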